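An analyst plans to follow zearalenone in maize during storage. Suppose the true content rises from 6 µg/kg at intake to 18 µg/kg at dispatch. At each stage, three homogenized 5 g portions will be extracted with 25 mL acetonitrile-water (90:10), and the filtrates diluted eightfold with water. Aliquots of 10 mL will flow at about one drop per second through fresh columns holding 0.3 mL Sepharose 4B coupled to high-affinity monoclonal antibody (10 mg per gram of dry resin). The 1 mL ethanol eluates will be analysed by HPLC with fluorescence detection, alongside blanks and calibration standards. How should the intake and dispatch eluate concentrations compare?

Extraction gives 0.2 g of maize per mL, and eightfold dilution lowers this to 0.025 g/mL. Each 10 mL aliquot therefore represents 0.25 g, carrying 1.5 ng of zearalenone at intake and 4.5 ng at dispatch.

Saturation would compress the difference if capacity were only a few nanograms. However, 0.3 mL of gel corresponds to roughly 0.09 g of dry resin and 0.9 mg of antibody, giving a theoretical capacity of roughly 3 to 4 µg. Even with only a tenth of the sites active, the excess is about eightyfold.

Incomplete capture or elution could also lower the readings. Dilution brings acetonitrile to about 11%, which such antibodies generally tolerate, and the flow is conventional. Ethanol disrupts binding and dissolves zearalenone readily, and 1 mL exceeds three bed volumes. Modest losses are plausible, but so far below capacity they should remove the same fraction at both levels and cancel in the ratio.

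The dispatch eluate should be about three times as concentrated as the intake eluate, at approximately 4.5 versus 1.5 ng/mL with full recovery. An illustrative 85% recovery would give about 3.8 and 1.3 ng/mL, preserving the threefold difference.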